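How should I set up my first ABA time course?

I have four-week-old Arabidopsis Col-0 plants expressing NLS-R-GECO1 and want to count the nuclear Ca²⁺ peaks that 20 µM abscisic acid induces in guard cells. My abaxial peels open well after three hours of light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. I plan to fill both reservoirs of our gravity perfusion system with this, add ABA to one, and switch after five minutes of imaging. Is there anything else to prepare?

Make a second batch without CaCl₂ and fill both reservoirs from it, keeping your original recipe for opening the stomata. Although 20 µM sounds negligible, it can make nuclei spike even in 50 mM KCl, and you would credit those peaks to ABA. You do not need EGTA. Change buffers shortly before imaging, since a long spell without calcium might blunt the response. This has not been widely tested, so try full-length vehicle runs in each buffer first, and make sure your Col-0 still responds to ABA in the new one.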